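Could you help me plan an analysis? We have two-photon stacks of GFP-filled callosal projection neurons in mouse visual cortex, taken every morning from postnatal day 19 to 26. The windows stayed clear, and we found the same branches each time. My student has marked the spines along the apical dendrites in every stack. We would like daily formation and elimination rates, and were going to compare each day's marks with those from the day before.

Matching across days works when a structure stays in place for as long as it exists. That condition fails for presynaptic puncta in developing axons, where even large ones move, split and merge within minutes, making relocation look like loss plus gain. Your student marked dendritic spines, which remain attached at their bases, so go ahead with your comparison.

1. Align each dendritic segment between sessions using its branch points.
2. Match spines in 3D by where they join the shaft, keeping the same scoring criteria throughout. Use only stretches that are clearly visible on both days.
3. Calculate formation as 100 × new spines/previous day's total, and elimination as 100 × lost spines/previous day's total.
4. Plot both rates by age for each mouse, and account for segments sharing an animal in your statistics.

State the one-day interval with your rates, because protrusions that appear and retract between sessions go unseen. You do not need rapid movies to establish which spine is which.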